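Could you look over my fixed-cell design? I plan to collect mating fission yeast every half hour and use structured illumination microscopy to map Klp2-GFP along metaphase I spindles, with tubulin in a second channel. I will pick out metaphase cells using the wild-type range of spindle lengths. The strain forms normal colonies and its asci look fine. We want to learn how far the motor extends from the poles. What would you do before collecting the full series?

Staging by wild-type length after checking colonies and asci is common practice, but it assumes that the fusion leaves meiosis I intact. Expect a partial loss of Klp2 function there, even with good spores. Klp2-GFP can lengthen the metaphase spindle and occasionally delay bipolarity, so you could both misassign stages and map a distorted structure. Finer resolution fixes neither problem.

Begin with live imaging of tagged and untagged strains sharing a tubulin label. Record one stack per minute over three to four hours, continuing until spindles break down. Include zygotes, their vegetative neighbors and mitotic cells in rich medium, which lets you tell medium effects from meiotic ones. This tag can alter mitosis too.

Next, cut each length curve into assembly, plateau and anaphase. Compare how long each lasts, its length and speed, and how often bipolarity is late. Around twenty cells per group reveal large shifts, though rare faults need more.

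Map only phases that agree between strains. If metaphase differs, validate another tag before fixing your series, since constructs can behave differently.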